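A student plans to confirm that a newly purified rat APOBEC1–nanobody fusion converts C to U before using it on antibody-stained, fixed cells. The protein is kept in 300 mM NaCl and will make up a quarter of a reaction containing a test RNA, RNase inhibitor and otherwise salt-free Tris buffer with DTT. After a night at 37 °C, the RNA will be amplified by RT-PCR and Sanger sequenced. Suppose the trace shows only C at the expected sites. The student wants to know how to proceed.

**Does this trace show that the protein is inactive?**

No. The stock brings the reaction to 300 × 1/4 = 75 mM NaCl. With no cofactors present, that much salt can remove all Sanger-detectable editing by a purified rat APOBEC1 fusion, and so can incubation at 25 °C. Weaker RNA binding is one possible explanation for the salt effect, but it is unconfirmed. Simply adding more stock would raise the salt further.

**How should the test be repeated?**

Desalt or concentrate the protein so that final NaCl can be set near 20 mM. Incubate 1.2 µM enzyme, 0.1 µM RNA and 2 U/µL inhibitor overnight at 37 °C. Such reactions can convert roughly a quarter of the C at edited sites, so look for a partial T peak.

Not all labs see the same sensitivity, and the evidence is limited to one fusion and one RNA. The student should therefore also run 75 and 150 mM at 37 °C, 20 mM at 25 °C and an enzyme-free control, all in duplicate. Any condition that edits is usable, though useless for stopping the enzyme. If none does, the protein, RNA and primers need troubleshooting.

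**If only the warm, low-salt tubes edit, how should the cells be treated?**

Titrate the fusion around 1 µg/mL, because too much or too little can cost specificity, and bind it on ice for 1 hour in PBS-based buffer. Follow with six washes in PBS with Tween-20 and two in editing buffer, all cold. A blank Sanger trace does not prove complete shutdown, so deep-sequence a sample taken just after binding if early edits would matter.

In the analysis, require clusters in three replicates and subtract buffer-only ones, accepting the loss of over nine-tenths, possibly with true sites among them. Assess enrichment against a no-primary control, since much background remains.

Above all, carry out the 16-hour editing step at 37 °C in 20 mM Tris pH 7.5, 20 mM NaCl, 5 mM DTT and 0.2 U/µL RNase inhibitor.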